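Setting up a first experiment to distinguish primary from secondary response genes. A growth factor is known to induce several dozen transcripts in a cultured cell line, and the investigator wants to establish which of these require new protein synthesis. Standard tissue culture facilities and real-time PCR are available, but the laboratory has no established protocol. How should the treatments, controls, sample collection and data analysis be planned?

The standard approach is to stimulate cells with and without cycloheximide (CHX). Primary genes remain inducible, whereas secondary genes lose some or all of their response.

- Grow cells to about 70% confluence and rest them overnight in 0.1 to 0.5% serum, if tolerated.
- Set up vehicle, growth factor, CHX, and CHX plus growth factor. Add CHX at 10 µg/ml 30 minutes beforehand and leave it in. Add the factor in a small volume, since a medium change can itself induce genes.
- Confirm the block once with a ten-minute puromycin pulse and an anti-puromycin blot, and check viability.
- Lyse directly in the wells at 30 minutes and 1, 2 and 4 hours, in three independent experiments.
- DNase-treat the RNA and normalise to two reference genes shown to be stable in CHX. Include FOS or EGR1 as a primary control.

Compare CHX plus factor with CHX alone, testing on ΔCq values. Judge each gene from its first significant rise, because RNA may catch up in CHX by 2 hours and hide earlier inhibition, even when CHX alone does little. On a linear scale, inhibition is 1 − (both − CHX)/(factor − vehicle). As working cutoffs, staying below 20% suggests a primary gene, 20 to 80% early on a probable secondary one despite later recovery, and above 80% a clear secondary one if CHX alone has no effect.

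CHX often superinduces primary genes, partly by stabilising their mRNA, so resolve ambiguous cases with intronic primers. Confirm key secondary genes with another inhibitor such as emetine, avoiding anisomycin, which strongly activates stress kinases.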